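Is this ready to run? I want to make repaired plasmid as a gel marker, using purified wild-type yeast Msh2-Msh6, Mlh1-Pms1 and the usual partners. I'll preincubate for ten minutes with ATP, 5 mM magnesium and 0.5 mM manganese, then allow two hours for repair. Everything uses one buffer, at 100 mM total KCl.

**Best answer:** People often worry about the preincubation, which fails without divalent metal, but you've included both metals.

Relying on one permissive condition can also cause trouble, since easy tests let impaired components pass for healthy ones. A mutant Msh2-Msh6 can repair normally at 100 mM KCl while hiding an endonuclease activation defect that emerges at 140 mM. That's why judging mutants takes matched repair and nicking assays at more than one salt level.

For that trap to operate, there must be a weakened protein to misjudge. Yours are wild type, and 100 mM is an established working condition for them. Keep your single buffer, preincubate at 30 °C, add the remaining proteins, and collect the product after two hours as planned.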